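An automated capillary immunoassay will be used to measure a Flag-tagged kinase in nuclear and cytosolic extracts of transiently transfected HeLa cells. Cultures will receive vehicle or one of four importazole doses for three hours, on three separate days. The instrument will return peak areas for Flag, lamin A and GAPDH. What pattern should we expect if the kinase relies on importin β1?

A curve drawn from nuclear peaks alone could overstate inhibition by counting lost protein as blocked import. Importazole can lower a transiently expressed protein's signal in both compartments of human cells, and changing the detector does not remove that problem. The reason for the cytosolic loss is unresolved. An importin β1 cargo can lose about half its nuclear signal while its cytosolic signal dips modestly, so we will not require cytosolic accumulation.

Every dose will also be applied to cells expressing a non-nuclear Flag construct. Because laboratories disagree on how totals respond, and the constructs may differ, both will be measured in whole lysate relative to total protein. If totals or viable counts drop steeply, we will first try milder conditions.

For each dose, we will compute R = (N_drug / N_vehicle) / (C_drug / C_vehicle), where N is nuclear Flag area over lamin A and C is cytosolic Flag area over GAPDH. Nuclear peaks near background will not be scored. A rising or divergent kinase total will prompt normalization to that total and imaging. Where totals decline in parallel, we will score import as impaired only if R is consistently under one without similar nuclear loss in the control.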